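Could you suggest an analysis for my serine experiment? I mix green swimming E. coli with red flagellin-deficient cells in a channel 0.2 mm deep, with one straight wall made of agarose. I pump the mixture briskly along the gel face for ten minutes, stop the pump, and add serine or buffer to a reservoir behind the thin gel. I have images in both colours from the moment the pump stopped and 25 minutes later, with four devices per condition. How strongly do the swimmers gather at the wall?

Use the red cells as your reference. Non-swimmers make a poor baseline when a suspension is loaded around a set plug without sweeping its surface. A stagnant, cell-free layer probably remains, which swimmers cross in seconds while non-swimmers may need hours. Dividing by the nearly empty band then exaggerates attraction. You pumped the suspension along the gel face, replacing that liquid and delivering both strains to the wall, so the ordinary ratio is appropriate.

1. Mark zero distance at the agarose boundary itself, preferably in a transmitted-light image.
2. Draw bands parallel to the wall, no more than 10 µm wide. Count each colour in each band and divide by the band's area.
3. Divide each colour's density profile by its own plateau far from the wall. This removes differences in how much of each strain you added.
4. Look at the starting images as a routine loading check. Red cells should extend to the wall at about their bulk density. Also confirm that the liquid comes to rest when the pump stops, since continued flow would distort the gradient.
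5. For each band at 25 minutes, calculate enrichment as E = (green density/green plateau)/(red density/red plateau). A value of one means that swimmers are no more concentrated there than passive cells. Pool several fields from the same device if counts are low.
6. Repeat the calculation for the buffer devices. Swimmers can collect at surfaces without any attractant, so the response to serine is the excess over this profile.
7. Average E over the same near-wall distance range in every device. Report the mean and spread for each condition, treating the four devices as your replicates.

If enrichment near the wall is consistently higher with serine than with buffer, you can read it as accumulation in response to serine.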